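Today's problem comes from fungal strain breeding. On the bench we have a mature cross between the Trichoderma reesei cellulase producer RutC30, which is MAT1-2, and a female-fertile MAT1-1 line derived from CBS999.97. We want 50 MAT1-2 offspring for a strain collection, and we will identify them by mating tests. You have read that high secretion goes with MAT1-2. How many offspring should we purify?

Many of you wrote down one hundred, and some wrote fewer because of the secretion clue. Both answers are likely to leave you short.

Remember that RutC30 was made by repeated mutagenesis and carries rearranged chromosomes. We can purify only living offspring, and those need not reflect the equal split at meiosis, even with perfectly random picking. With these parents, expect only about a quarter to be MAT1-2. Spore death from rearrangements is the plausible explanation, though it is unproven, and other pairs may behave differently.

And the clue? A type can rise well above a low baseline among good secretors and still be outnumbered there. Enrichment does not tell you abundance.

So type 50–100 unselected offspring from your own cross to get the fraction p. Then take the smallest n for which np − 1.645√(np(1−p)) reaches 49.5. With p = 0.25, you need 200 on average and 243 for about 95% assurance. If your lower confidence limit is 0.20, the cautious figure is 305. Divide by your establishment rate to get the number of germlings.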